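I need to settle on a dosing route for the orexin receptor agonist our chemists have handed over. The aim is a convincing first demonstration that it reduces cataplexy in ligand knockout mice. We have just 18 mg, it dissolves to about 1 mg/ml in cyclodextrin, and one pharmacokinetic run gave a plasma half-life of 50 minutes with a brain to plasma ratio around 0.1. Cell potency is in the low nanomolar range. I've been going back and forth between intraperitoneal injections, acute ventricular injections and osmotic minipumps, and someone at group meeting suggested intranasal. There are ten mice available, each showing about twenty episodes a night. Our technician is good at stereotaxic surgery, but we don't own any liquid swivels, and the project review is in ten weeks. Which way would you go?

I'd go intraperitoneal, since low nanomolar potency may offset the modest brain penetration, and you'll know within two weeks.

1. Give 10 mg/kg at 10 ml/kg, which uses about 3 mg for ten 30 g mice.
2. Dose at lights off and score three hours blind, given the short half-life. Offer chocolate to raise counts.
3. Run drug and vehicle twice each, counterbalanced and three days apart. If it works, add 3 and 1 mg/kg, keeping total use near 8 mg.

If it fails, implant ventricular guides by week four and inject 2 µl before lights off, then disconnect, so no swivel is needed. Order the guides now. Pontine cannulation and infusion can themselves suppress cataplexy, and ventricular dosing might too, so first check that vehicle leaves enough episodes to show a reduction. Ventricular minipumps are better if the drug's effect proves too brief. I'd skip intranasal, as your solubility allows only about 1 mg/kg.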